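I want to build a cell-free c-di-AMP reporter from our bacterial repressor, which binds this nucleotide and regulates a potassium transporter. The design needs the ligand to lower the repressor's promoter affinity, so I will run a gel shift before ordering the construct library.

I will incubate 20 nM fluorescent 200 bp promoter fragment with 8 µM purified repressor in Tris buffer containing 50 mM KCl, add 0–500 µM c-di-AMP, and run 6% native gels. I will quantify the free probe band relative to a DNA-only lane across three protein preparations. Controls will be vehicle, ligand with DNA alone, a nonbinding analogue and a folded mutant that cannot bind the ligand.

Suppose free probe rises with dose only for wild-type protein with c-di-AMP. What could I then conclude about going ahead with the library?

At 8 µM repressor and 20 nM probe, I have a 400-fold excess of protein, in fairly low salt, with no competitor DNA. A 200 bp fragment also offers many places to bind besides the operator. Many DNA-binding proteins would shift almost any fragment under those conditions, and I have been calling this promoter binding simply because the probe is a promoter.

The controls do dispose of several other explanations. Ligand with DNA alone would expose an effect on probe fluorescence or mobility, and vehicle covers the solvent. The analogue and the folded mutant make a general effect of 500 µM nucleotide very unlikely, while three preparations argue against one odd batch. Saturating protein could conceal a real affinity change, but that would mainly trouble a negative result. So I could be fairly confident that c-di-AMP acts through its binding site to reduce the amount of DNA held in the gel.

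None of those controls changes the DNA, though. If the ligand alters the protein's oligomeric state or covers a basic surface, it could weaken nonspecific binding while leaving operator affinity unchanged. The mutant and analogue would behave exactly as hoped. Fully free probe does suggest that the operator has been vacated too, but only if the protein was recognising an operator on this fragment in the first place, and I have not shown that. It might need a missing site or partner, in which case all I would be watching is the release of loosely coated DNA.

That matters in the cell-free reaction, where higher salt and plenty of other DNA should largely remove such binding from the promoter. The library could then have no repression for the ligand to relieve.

Is the missing probe even in a soluble complex? DNA coated with this much protein could clump and never enter the gel, and the free band cannot tell that apart from ordinary binding. A ligand that prevented the clumping would restore free probe with dose while leaving promoter affinity almost untouched. Since it would act through its binding site, the mutant and analogue would again behave as hoped.

Release would therefore remain unproven, and I would wait before ordering. On the gel, I will measure the wells and any discrete shifted band as well as free probe, and track how much signal is missing relative to DNA alone. If free probe returns from the wells or the missing fraction while the shifted band holds steady, I will suspect solubilisation.

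The deciding measurement will be a repressor titration in solution, with and without c-di-AMP, after spinning out precipitate and at concentrations where little material is lost. Using the reporter's salt and competitor DNA will also suppress loose coating. Only a clear weakening of that binding would justify the library.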